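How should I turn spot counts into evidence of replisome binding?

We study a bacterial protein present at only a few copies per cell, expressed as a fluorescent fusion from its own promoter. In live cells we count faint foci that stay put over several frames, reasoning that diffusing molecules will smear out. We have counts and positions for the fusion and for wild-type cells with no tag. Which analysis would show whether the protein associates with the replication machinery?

Build a strain that expresses just the fluorophore from the same promoter and translation signals, and make it your baseline. Free fluorophore does not always smear out. It can yield apparently fixed foci in around three cells in ten while wild type yields almost none. Those foci also lie over the nucleoid, much of which looks like a plausible fork position.

Check that the two tagged strains have comparable brightness and growth, then score them alike in independent experiments. If f and b are the fractions with stable foci for the fusion and the fluorophore alone, (f − b)/(1 − b) roughly estimates the fraction with specific foci, assuming the two kinds arise independently. A gap of a few percentage points is unconvincing.

To claim a link to replication, the fusion must also score higher in growing cells than in non-replicating ones. Image replisome subunits of known stoichiometry too, so that a negative result can be stated as "not detected at this many copies per fork."

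Experience is mixed across laboratories, so let your own control tell you how large the background is.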